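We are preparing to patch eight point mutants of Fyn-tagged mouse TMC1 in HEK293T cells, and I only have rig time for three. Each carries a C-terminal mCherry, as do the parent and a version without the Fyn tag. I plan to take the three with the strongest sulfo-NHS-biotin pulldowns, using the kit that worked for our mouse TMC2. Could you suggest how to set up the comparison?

Choose them by imaging. Unlike mouse TMC2 or human TMC1, Fyn-tagged mouse TMC1 biotinylates weakly even when it reaches the surface. Its extracellular lysines are probably inaccessible. That explanation is untested, but it means a mutation might strengthen the band without improving delivery.

Cotransfect EGFP-CAAX with each mutant, the parent and the version lacking Fyn. Pick cells blind, and acquire confocal sections through clear edges under fixed acquisition and threshold rules. For every cell, total the green intensity in pixels above threshold in both colors and divide by all above-threshold green intensity. Expect this Manders coefficient to be around 0.5 for the parent and near zero without Fyn.

Let those controls' variability set your sample size, and compare means from independent transfections. Close scores are ties, as fine ranking is unproven.

Confirm your favorites on plasma membrane blots normalized to Na/K-ATPase, including the version lacking Fyn and an ER marker to judge contamination. When patching, keep TMIE coexpression consistent, because it raises currents severalfold with little change in surface levels.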